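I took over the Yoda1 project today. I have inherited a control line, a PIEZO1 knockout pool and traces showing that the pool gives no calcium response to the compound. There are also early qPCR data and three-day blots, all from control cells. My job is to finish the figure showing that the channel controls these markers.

Those traces cover minutes, and three days might allow other routes. Deletion often removes even four-day effects, yet blunted transcripts can accompany lingering protein changes. With reports mixed, I need to test our own cells.

I'll run both lines together, with time-matched vehicle, at least three times. For every endpoint, I'll divide the knockout's log(treated/vehicle) by the control's and report the uncertainty. Values near zero support dependence, provided controls respond strongly.

If something remains, functional cells in the pool could explain it. I won't write "off-target" until I've tried validated null clones.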